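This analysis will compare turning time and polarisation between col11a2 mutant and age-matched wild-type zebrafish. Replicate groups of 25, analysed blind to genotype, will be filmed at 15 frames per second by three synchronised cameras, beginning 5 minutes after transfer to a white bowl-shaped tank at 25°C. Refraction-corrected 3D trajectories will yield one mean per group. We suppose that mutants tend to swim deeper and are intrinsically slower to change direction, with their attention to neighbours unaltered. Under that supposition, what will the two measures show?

A fish that changes direction slowly keeps its heading for longer, which directly lengthens turning time. Polarisation depends on the balance between random reorientation and alignment with neighbours. If the response to neighbours is preserved while headings wander less, alignment accumulates and the group becomes more ordered. Sluggishness could reduce order if it also substantially delayed corrective turns, but the supposition most naturally describes greater persistence with intact coupling.

If the comparison proved misleading despite blinding and accurate tracking, the likeliest cause would be the reduction of each group to one mean regardless of position. Deeper fish occupy a narrower part of the bowl. More frequent wall encounters could shorten their turning time, while crowding and wall following could alter their polarisation. Refraction correction would record these effects faithfully without separating them from genotype.

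The size of this effect depends on the geometry. In a roughly parabolic bowl, radius scales with the square root of height above the bottom, so even halving that height narrows it by only about 30%. Zebrafish typically hold a heading for roughly a few body lengths, so most turns should remain spontaneous or social in a tank spacious enough for 25 to shoal. Both genotypes are also likely to stay low soon after transfer, limiting their separation. Reversing the turning difference would require mutants to be packed into a region only a few such runs wide, which a tendency to swim deeper does not imply. Moderate crowding would more probably add somewhat to their alignment.

The mutants should therefore show a longer turning time and higher polarisation than wild types. Depth may alter the size of both differences, but is unlikely to reverse them. Comparing the existing trajectories at matched depth, wall distance and neighbour spacing would show how much is attributable to intrinsic turning.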